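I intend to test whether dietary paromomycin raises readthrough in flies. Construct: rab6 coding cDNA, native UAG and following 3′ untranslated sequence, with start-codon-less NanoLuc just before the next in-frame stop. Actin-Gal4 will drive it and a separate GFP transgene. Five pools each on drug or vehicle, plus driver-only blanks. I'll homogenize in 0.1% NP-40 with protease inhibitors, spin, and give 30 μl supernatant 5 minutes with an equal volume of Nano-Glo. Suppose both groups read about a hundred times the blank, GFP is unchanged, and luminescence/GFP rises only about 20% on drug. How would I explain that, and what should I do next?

Aminoglycoside readthrough assays were largely developed in cell-free extracts and cultured cells, where the ribosomes making the reporter all receive similar drug exposure. A fed fly offers no such uniformity. Paromomycin is highly charged, crosses epithelia poorly and acts only modestly on eukaryotic cytoplasmic ribosomes. The gut probably receives the most, while Actin-Gal4 drives reporter in many less exposed tissues. This dilution could be substantial. As a rough illustration, tripling readthrough in tissue that supplies a tenth of the baseline light would raise the total by just 20%.

The baseline could also include luciferase made without readthrough, since driver-only blanks contain no reporter and cannot test this. For downstream initiation to hide a threefold response, it would need to supply about 90% of the vehicle signal. However, NanoLuc lacks its start codon and lies behind an entire translated coding region, which few scanning ribosomes should bypass. Unless the intervening sequence provides an in-frame start and a route to it, this is the less likely explanation. A hundred times blank is not suspicious in itself, because NanoLuc is bright enough to reveal ordinary, rare readthrough against an almost dark background.

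The likeliest reading is therefore measurable basal readthrough with a modest drug-induced increase averaged over the whole fly, provided the difference holds across pools. Unchanged GFP argues against a general change in driver activity or protein synthesis.

The next step is a paromomycin dose series, with food intake and survival checked, assaying dissected guts separately from heads and carcasses. A larger, dose-dependent rise in gut would support limited exposure. A construct with extra in-frame stops just after the UAG would confirm the signal's origin, since it should lose readthrough light while retaining any from initiation farther downstream. A sense-codon version would allow an approximate percentage readthrough to be calculated.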